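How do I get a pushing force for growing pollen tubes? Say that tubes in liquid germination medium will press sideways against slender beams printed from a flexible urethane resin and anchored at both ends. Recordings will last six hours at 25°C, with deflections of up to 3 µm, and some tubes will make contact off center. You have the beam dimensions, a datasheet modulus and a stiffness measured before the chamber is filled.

Check the stiffness in germination medium before converting anything. A printed beam can measure very differently once submerged. Slender etched IP-PDMS beams, for instance, are about six times less stiff in liquid than in air, while still being some three to eight times stiffer than models predict. Those factors are not established for urethane resins, so test your own beams as follows.

1. Print a few beams at the substrate edge. Develop and treat them exactly like those in the growth chamber.
2. Mount the substrate at 90° in an atomic force microscope, so that the probe travels in the direction a tube would push.
3. Select a tipless cantilever whose stiffness, k_c, lies within a factor of three of the beam's. Calibrate it in air and note its tilt, θ.
4. Slowly record force against piezo travel on rigid substrate and then at each beam's midpoint.
5. Divide the substrate slope by the beam slope to obtain S, and calculate k = k_c/[(S − 1)cos²θ].
6. Add germination medium at 25°C and recalibrate the cantilever, changing to another if it no longer matches the beam. Measure the same beams again, raising the load until they deflect by 3–4 µm.
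7. Repeat the wet measurement at intervals over six hours to cover a full recording.
8. Compare the two conditions. If the stiffnesses match, your dry calibration needs no correction. If they do not, adopt the value from medium.
9. Inspect the shape of the wet curve. If it bends, read forces from the curve itself, recording further curves at the contact positions of off-center tubes.

Where the wet curve is straight, use F = kδ for tubes at midspan. For a tube at a fraction ξ of the beam's length, measure δ at the contact and use the bending theory result, F = kδ/[64ξ³(1 − ξ)³].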